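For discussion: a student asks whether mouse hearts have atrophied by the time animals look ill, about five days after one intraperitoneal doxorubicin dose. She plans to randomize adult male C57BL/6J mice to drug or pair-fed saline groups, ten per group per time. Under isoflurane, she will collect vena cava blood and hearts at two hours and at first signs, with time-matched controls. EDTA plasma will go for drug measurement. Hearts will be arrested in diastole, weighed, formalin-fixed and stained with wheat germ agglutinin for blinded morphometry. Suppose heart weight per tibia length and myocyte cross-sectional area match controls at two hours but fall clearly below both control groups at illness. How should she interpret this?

A lighter heart can reflect smaller myocytes, fewer myocytes or less water and retained blood, so weight alone would be ambiguous. Here, cross-sectional area falls as well, placing at least part of the loss in the muscle cells. Normalizing to tibia length also avoids the distortion that falling body weight would introduce.

Processing could alter apparent cell size, but diastolic arrest limits differences in contraction, and formalin shrinkage should affect all groups similarly. The hearts are also weighed before fixation, so shrinkage cannot explain both findings. Agreement at two hours argues against a starting imbalance or an immediate drug effect on the measurements. Falling below both early and time-matched controls indicates actual loss rather than slower growth.

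Reduced eating is a serious alternative, because doxorubicin suppresses appetite and fasting shrinks the heart. Pair-feeding addresses this directly. It does not equalize gut injury, hydration or inflammation, which could contribute through poor absorption, reduced cardiac loading or protein breakdown. Those are mainly routes to atrophy, however, and the student is asking whether atrophy has occurred. Water loss alone is a less likely explanation for clear reductions in both mass and cell area.

Doxorubicin leaves plasma rapidly, enters tissues and is partly converted to doxorubicinol, so little may remain in the day-five samples. That would not imply an unexposed heart, and the structural conclusion does not depend on it. The two-hour samples serve to document systemic absorption.

She should go ahead as planned and, given these results, conclude with reasonable confidence that the hearts have atrophied by the time illness appears, beyond what reduced food intake explains. The risk of a measurement artifact seems low. The finding leaves open when the shrinkage began, whether the drug caused it directly and whether it contributes to the illness.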